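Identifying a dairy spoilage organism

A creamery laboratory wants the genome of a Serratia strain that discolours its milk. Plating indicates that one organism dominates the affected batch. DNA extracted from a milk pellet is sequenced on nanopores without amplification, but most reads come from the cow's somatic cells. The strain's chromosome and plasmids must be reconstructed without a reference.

Removing bovine alignments leaves bovine repeats behind, and these can masquerade as plasmids or tangle contigs. Serratia, like E. coli, normally carries Dam methylation, which cattle lack and which is detectable on individual reads. Basecall for 6-methyladenine, then assemble only unmapped reads with at least three confidently called Dam sites, of which half or more are methylated. These thresholds are provisional and untested in milk, so verify that bovine reads almost never pass and that the assembly contains dam. Any other Dam-positive species in the sample will be selected too.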